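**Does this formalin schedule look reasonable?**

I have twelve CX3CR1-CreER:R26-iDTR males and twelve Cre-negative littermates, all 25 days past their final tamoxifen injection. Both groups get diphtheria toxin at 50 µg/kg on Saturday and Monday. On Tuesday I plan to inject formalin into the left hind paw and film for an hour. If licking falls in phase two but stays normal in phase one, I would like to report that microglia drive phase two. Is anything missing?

**Best answer**

Behaviour recorded a day or two after toxin in this line comes from mice lacking both microglia and dorsal root ganglion (DRG) macrophages, and the macrophages come back first. Your 25-day gap spares monocytes and skin macrophages, but leaves the DRG population vulnerable. Since those cells also promote pain, Tuesday's result could exaggerate the role of microglia by an unknown amount.

Inject formalin and film on Thursday, three days after Monday's dose. Expect normal DRG counts by then, with spinal microglia still mostly gone.

Afterwards, stain the filmed animals' dorsal horn and lumbar DRG for Iba1, and their paw skin for F4/80. Relative to your littermates, only the spinal density should be low. Your predicted phase pattern cannot replace this check, because depleting macrophages with clodronate can produce it too.

Support for this timing is limited, so first confirm it in spare mice, sampled before toxin and on days 2, 3 and 4. When you report, mention that brain microglia are also removed and that restored macrophage numbers do not guarantee restored function.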